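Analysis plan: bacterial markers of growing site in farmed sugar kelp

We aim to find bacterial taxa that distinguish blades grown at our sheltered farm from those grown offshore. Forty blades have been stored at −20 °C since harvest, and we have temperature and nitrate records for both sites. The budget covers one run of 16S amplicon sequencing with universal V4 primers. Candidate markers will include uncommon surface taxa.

Detecting uncommon markers requires enough bacterial reads, and our primers also amplify chloroplasts. Swabbing ruptures kelp cells, so we will wash the bacteria off and separate them before lysis.

We will shake 1.5–5 g of thawed blade, excluding growth zones, in sterile phosphate-buffered saline with 1% BFR Peroxyvir, a detergent–enzyme biofilm remover (two hours, 25 °C, 180 rpm). After clearing debris at 300 × g for 15 minutes, we will spin the supernatant at 10,000 × g for 10 minutes at 4 °C.

Pellets will go into the bead-free QIAamp Fast DNA Stool kit. Bead-beating soil kits can carry over more chloroplast DNA, and in alginate-rich kelp, inhibitor removal matters more than yield.

A triplicate pilot from each site, with reagent blanks, will estimate the chloroplast fraction, f. Total depth will be the desired bacterial reads divided by (1 − f). We will remove chloroplast reads and compare sites at matched bacterial depth. Because recovery methods shift abundances, all blades will be treated identically, and markers will be reported as specific to this preparation.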